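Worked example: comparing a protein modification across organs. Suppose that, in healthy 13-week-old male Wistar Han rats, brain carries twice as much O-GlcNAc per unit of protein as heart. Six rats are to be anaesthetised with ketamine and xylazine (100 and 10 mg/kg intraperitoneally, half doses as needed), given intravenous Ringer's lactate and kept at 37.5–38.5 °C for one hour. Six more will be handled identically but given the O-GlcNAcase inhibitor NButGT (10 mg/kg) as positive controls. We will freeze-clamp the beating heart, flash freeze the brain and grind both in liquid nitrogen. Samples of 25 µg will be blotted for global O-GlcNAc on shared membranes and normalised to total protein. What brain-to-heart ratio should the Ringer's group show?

I'll follow the rat through its hour. Within minutes of injection, xylazine slows the heart and suppresses insulin release, so blood glucose climbs, especially if the animal has fed. Ketamine alters neuronal activity. The brain now sees more glucose, while the heart sees more glucose but less insulin and a different workload. Since glucose feeds the pathway that makes UDP-GlcNAc, I have to ask whether the organs drift apart before collection.

To turn a ratio of two into one, heart O-GlcNAc would have to double relative to brain, and even reaching 1.5 needs a relative rise of a third. From inside the cell, that is a large demand. Only a small share of glucose enters the hexosamine pathway, its entry enzyme GFAT is feedback inhibited by UDP-GlcNAc, and O-GlcNAcase keeps removing the modification. Individual sites can respond quickly, but a global blot sums many abundant proteins, some with slowly cycling sites. In a warm, hydrated, healthy rat, I expect an hour's drift to be small beside a twofold difference. The lactate in the drip is a modest load that is readily cleared.

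Then comes collection. The heart is perfused until it is clamped, so it has almost no time to react. The brain experiences some ischaemia during removal, and ATP falls within seconds, but bulk protein O-GlcNAc changes much more slowly. A prompt transfer should preserve it, as will grinding under nitrogen and the usual denaturing or inhibitor-containing lysis.

I therefore expect the Ringer's group to show a brain-to-heart ratio of about 2:1, approximate because the antibody sees different proteins in each organ. The NButGT animals should show higher O-GlcNAc, though not necessarily the same ratio.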